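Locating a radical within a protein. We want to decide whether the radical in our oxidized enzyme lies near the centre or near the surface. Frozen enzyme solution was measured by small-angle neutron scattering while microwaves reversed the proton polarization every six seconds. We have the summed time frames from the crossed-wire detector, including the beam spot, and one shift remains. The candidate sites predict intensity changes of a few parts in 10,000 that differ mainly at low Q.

1. Spend the shift on matched solvent, with identical microwave cycle, trigger, frames, geometry and beamstop, and comparable statistics. Multiwire pixels can oscillate with the framing by roughly 7 × 10⁻⁴, with phases shifting between rows. Beam leakage spreads this along the wires into low Q, potentially favouring the wrong site.
2. Do not normalize frames by the beam spot, because its apparent transmission change can be this same oscillation.
3. Calculate Z = I − (cycle mean) for each run on a common scale. This removes only static background.
4. Compare the sites against Z(enzyme) − Z(solvent), which cancels the oscillation if the detector behaved identically.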